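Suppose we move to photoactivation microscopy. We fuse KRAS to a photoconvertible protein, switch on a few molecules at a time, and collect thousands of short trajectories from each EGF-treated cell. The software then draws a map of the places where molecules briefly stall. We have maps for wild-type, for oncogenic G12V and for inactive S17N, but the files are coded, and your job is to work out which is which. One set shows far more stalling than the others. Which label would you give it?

First map the partners, upstream as well as downstream, under the same EGF treatment. On any instrument, stalling reports binding to something slow. The activator SOS1 can stall about twice as much as the effector BRAF, and S17N grips SOS1, so your busiest map may belong to the inactive mutant. For each variant, multiply its share of time in each free or bound state by that state's stalled fraction, then add the products. This ordering is not seen in every laboratory, so check GTP loading and deplete SOS1 before trusting the explanation.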